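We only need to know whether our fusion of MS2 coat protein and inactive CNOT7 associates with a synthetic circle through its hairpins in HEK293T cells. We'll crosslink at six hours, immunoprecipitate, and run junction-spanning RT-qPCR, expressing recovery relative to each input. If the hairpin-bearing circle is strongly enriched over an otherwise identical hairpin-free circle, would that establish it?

It would. A disabled enzyme can look like a harmless handle, yet tethered proteins may repress without catalysis, probably through recruited factors. Inactive CNOT7 does repress. Normal CNOT7, like DCP1A, can lower synthetic-circle output by over 90% despite the lack of ends, compared with about 40% for YTHDF2 on plasmid-derived circles.

Your circle may therefore be silenced, but you are asking only about association. Blocking translation cannot create hairpin-dependent recovery without binding, and destroying bound circles would shrink the enrichment. Keep the fusion, calculate percent input for both circles, and read strong enrichment as evidence that it associates through the hairpins.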